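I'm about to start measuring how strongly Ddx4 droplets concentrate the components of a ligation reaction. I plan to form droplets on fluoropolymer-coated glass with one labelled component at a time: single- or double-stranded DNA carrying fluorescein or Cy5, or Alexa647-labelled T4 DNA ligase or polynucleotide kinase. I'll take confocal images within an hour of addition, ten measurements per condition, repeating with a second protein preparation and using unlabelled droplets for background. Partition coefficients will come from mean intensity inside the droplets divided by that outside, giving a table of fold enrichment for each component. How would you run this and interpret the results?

An intensity ratio equals a concentration ratio only if the dye is equally bright in both phases. Ddx4 droplets contain hundreds of milligrams of protein per millilitre, with abundant aromatic residues. Fluorescein can be quenched by tryptophan and tyrosine and responds to local pH. Cy5 and Alexa647 tend to brighten when viscosity or protein contact hinders their photoisomerization. Shifts of roughly twofold are plausible, in opposite directions. That would not erase fiftyfold enrichment, but it could reverse rankings or turn mild exclusion into apparent enrichment. Unlabelled droplets and a second preparation cannot reveal this.

The labels can also change where the molecules go. Hydrophobic Cy5 can associate with the aromatic, arginine-rich interior and pull a short oligonucleotide in, while sulfonated Alexa647 changes an enzyme's charge. In addition, Ddx4 favours single strands and can destabilize short duplexes, so a labelled duplex may partly report its released strand. The dye effects could be comparable to the differences being sought.

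The fluoropolymer is a smaller concern. It limits wetting and may adsorb some enzyme, but depletion largely cancels when both phases are measured locally, away from the surface and after the ratio has stabilized.

The uncorrected table should therefore be read as apparent enrichment, with Cy5-DNA likely to look more enriched than the same fluorescein-DNA. Compare single and double strands using the same dye, then swap dyes. Remove free dye from the enzymes, and image the centres of large droplets within the detector's linear range. To obtain concentration ratios, correct for brightness in each phase using fluorescence lifetimes, which miss static quenching, or preferably separate the phases and dissolve measured volumes in the same high-salt buffer before reading them. Check label-driven partitioning against unlabelled material. Until then, strong enrichment is credible qualitatively, but differences of a few fold between differently labelled components are not.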